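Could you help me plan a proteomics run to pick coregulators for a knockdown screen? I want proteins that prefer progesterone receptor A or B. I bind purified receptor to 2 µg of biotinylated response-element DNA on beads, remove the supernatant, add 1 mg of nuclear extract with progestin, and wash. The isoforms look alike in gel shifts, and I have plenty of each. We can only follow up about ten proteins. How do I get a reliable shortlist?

Most people would first load equal, generous amounts of both receptors and rank proteins by their B-to-A ratio. That ranking could mostly reflect loading. Coactivator recovery can peak and then fall as receptor increases, even below the DNA's capacity and with the supernatant removed. Isoforms with similar gel shifts can peak several-fold apart, so overloading A could fill your shortlist with false B preferences.

Settle the inputs before booking the spectrometer.

1. Fix the DNA, extract, progestin, volume, incubation and washes at the settings for the final run.
2. Choose an established coactivator of both isoforms as your benchmark, preferably one you do not intend to rank.
3. Take each isoform through the entire pulldown in twofold steps from about 0.06 to 4 µg, alongside a no-receptor control.
4. Blot for the benchmark, a second known coactivator and retained receptor, using a shared epitope. Use a protein that binds the DNA beads independently of receptor as the loading control.
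5. For each isoform, take the lowest input giving near-maximal benchmark signal above the control, even if the amounts differ. Extend the series if the best signal is at either end, and confirm that the second coactivator recovers well.
6. Run three independent pulldowns at those inputs, check them on one gel, and submit them with their controls. Report absolute recovery and (coregulator signal − no-receptor signal) / receptor retained after the final wash. Quantify receptor from peptides common to A and B.

That ratio can vary with dose and does not measure affinity. Give your ten places to candidates whose preference persists at neighboring inputs, and check them in cells by chromatin immunoprecipitation.

Evidence for the decline is narrow, and your receptors may simply plateau. The pilot will tell you, provided you use the same template and extract for the proteomics.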